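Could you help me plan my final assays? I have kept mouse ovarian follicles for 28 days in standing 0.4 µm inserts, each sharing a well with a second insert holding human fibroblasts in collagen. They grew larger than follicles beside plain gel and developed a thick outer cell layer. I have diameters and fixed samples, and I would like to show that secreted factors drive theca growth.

Most people would first stain for theca markers, but that leaves the layer's origin unsettled. Fibroblasts can reach a neighboring insert within about three weeks and coat its contents. Stain the follicles, outer layer included, for a human-specific nuclear antigen, using the fibroblast gel and unexposed follicles as positive and negative controls. Report how many wells contain human cells on the follicle side, and compare growth with and without them. Evidence for crossover is thin and varies between labs, so check your own cultures. Until then, write that contact was not excluded.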